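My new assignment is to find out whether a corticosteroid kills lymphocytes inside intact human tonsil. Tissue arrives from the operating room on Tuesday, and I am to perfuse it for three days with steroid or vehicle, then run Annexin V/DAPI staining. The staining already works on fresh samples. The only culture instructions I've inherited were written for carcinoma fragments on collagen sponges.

Above all, I must embed the tonsil, putting four 3 mm cubes into 300 µL of 0.5% agarose at 40 °C and letting it set before perfusing. With sponges, lymphocytes would wash out and survive poorly, muddying any steroid effect. Access shouldn't be a worry, since even circulating CAR T cells get in sparsely and deplete B cells within two days. I'll express viability in both arms relative to fresh tissue. The evidence is slim, so I'll also count escaped cells in the medium during a practice run.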